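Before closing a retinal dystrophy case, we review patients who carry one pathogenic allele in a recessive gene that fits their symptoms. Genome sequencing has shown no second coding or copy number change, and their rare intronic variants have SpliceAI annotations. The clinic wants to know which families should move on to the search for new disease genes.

1. Reopen the known gene's intronic variants regardless of score. Branchpoint damage can score zero in SpliceAI, so even lenient thresholds lose second alleles.
2. Select changes overlapping experimental or predicted branchpoints or the two bases upstream. Rank these separately, favoring an intron's only branchpoint because it lacks a known substitute.
3. Also flag acceptor dinucleotides created between branchpoint and natural acceptor, since even weak ones can interfere.
4. Assay both classes before transferring the family, because either could supply the missing allele. Missplicing alone does not prove pathogenicity.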